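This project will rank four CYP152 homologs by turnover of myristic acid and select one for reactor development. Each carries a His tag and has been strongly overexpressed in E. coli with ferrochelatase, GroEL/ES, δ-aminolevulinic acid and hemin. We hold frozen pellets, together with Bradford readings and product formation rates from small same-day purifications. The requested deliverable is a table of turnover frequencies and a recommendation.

Rates like these arise only from enzyme molecules that contain heme, whereas Bradford readings count all protein. Overexpressed CYP152s can remain roughly half empty even in supplemented cultures, and that fraction varies between enzymes. Dividing the existing rates by protein could therefore rank cofactor loading instead of catalytic ability. We will load the enzymes in their lysates before ranking them.

1. We will lyse each pellet in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and centrifuge.
2. We will add polyethylenimine to 0.1% (v/v), spin out nucleic acids, measure total supernatant protein, and reserve an untreated aliquot.
3. As the decisive step, we will add 0.02 mg hemin per mg of total protein and incubate for 16 hours. Thus, 25 mL at 18 mg/mL requires 9 mg. Following general practice, we will add fresh hemin in dilute NaOH dropwise, check the pH, and mix gently at 4 °C in darkness.
4. We will centrifuge all samples, load them separately onto Ni-NTA, wash with 50 mM imidazole, and elute with 250 mM. Desalting into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5, will finish removing excess hemin.
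5. We will calculate occupancy as moles of heme by pyridine hemochromagen divided by moles of enzyme by Bradford. We anticipate a plateau around 75% and about 1.5 times the holoenzyme, and plan no second incubation.
6. Because nonspecifically bound hemin also counts, we will look for a Soret peak near 415-416 nm, bands near 536 and 571 nm, and a shift toward 390 nm with fatty acid.
7. We will remeasure initial rates and rank the homologs by moles of product per mole of heme per minute.

The procedure has not been widely tested, and its effect on activity per heme is unknown. Before recommending a homolog, we will compare occupancy, total activity and turnover per heme against its untreated aliquot.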